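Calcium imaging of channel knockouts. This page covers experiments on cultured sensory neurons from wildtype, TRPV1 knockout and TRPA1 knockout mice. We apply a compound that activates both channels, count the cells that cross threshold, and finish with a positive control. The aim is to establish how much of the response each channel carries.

1. Pilot your agonist in every genotype. TRPV1 deletion can nearly abolish TRPA1 responses to the nitric oxide donor SNAP while mustard oil still works. Evidence is thin and labs differ, so check locally.
2. Record amplitudes too, because counts hide deficits. Many TRPV1 knockout cells still respond to the weak agonists hemin and lidocaine, but lidocaine responses shrink.
3. Block wildtype TRPV1 with 1 µM BCTC, starting three minutes early. Responses that survive blockade but not deletion suggest impaired TRPA1.
4. Sensitize knockouts for ten minutes with 100 µM forskolin and 50 µM m-3M3FBS. Recovery, absent in double knockouts, suggests TRPV1 played a supporting role.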